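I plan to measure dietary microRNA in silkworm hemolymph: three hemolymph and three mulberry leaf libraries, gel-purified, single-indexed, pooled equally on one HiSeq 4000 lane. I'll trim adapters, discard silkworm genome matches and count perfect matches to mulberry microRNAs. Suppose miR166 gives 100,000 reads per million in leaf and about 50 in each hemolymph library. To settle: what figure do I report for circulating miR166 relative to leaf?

Your hemolymph signal is 0.05% of the leaf signal, so I would first ask how much leaf material could end up carrying a hemolymph label. The HiSeq 4000 uses a patterned flow cell with exclusion amplification, during which leftover index primers can relabel molecules from other libraries. Roughly 0.1–2% of reads are commonly misassigned, and single indexing cannot flag them. With leaf making up half the pool, that would put roughly 50–1,000 miR166 reads per million into each hemolymph library. Gel purification reduces free primer, but even the low end explains your entire signal. Similar counts in all three libraries are just what hopping predicts, and the reads would pass both filters because they are real mulberry sequences.

The gel can also transfer material. Leaf and hemolymph small RNAs migrate together, and sharing a gel, tank or blade before indexing could plausibly carry over one part in 2,000.

I would therefore report no figure for circulating miR166, because 50 reads per million is indistinguishable from the expected background. Prepare hemolymph separately, avoiding gut puncture and leaf residue, and sequence it with unique dual indexes in a lane without leaf libraries. Include extraction blanks and a foreign spike-in added only to leaf. If miR166 remains above background, quantify it as copies per microlitre by calibrated stem-loop RT-qPCR, since read fractions from different RNA populations are not relative concentrations.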